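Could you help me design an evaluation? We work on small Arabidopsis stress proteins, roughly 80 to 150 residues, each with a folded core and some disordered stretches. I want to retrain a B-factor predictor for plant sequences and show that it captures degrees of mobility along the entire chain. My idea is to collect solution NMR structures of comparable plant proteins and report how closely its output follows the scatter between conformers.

Agreement alone would leave your case unmade. For small, partly disordered chains, PROFbval, IUPred and DISOPRED3 are not significantly better than putting predicted coil first, strand second and helix last. Your retrained tool needs to clear that bar, so I suggest this plan.

1. Reserve test proteins that play no part in retraining.
2. Slide a 10-residue window along each ensemble, fitting the conformers afresh at every position. Average the resulting RMSDs for each residue.
3. Convert PSIPRED predictions to 3 for coil, 2 for strand and 1 for helix.
4. Within each protein, subtract this rule's Spearman correlation with RMSD from your tool's.
5. Give the median difference, a confidence interval and a Wilcoxon signed-rank test.
6. Control for predicted disorder and distance to the chain ends as well, because we lack a direct comparison of the two safeguards.

Think of 0.7 as an excellent median, since even structure-based simulation gets only about that far. Write that your tool ranks conformer scatter better if it is clearly ahead, and otherwise report no demonstrated advantage.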